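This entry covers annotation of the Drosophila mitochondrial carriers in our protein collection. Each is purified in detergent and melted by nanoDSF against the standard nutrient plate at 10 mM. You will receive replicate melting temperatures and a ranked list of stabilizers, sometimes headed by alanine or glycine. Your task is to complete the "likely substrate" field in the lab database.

Copying the top hit into the database could mislabel a protein as an amino acid carrier. At 10 mM, alanine and glycine can give around 0.5–1°C of nonspecific stabilization, even when the remaining wells are flat.

1. Retest hits on the target and on ADP/ATP, phosphate and oxoglutarate carriers. These have unrelated substrates, so they test specificity, which repeats and chemically similar hits cannot do.
2. Use 10 and 50 mM for every protein, because nonspecific shifts can also grow with dose.
3. Match buffer, lipid and detergent. Few carriers have been examined for this effect, and its size may depend on conditions.
4. Subtract each protein's own additive-free Tm, since baselines differ. Use separate preparations to estimate error.
5. Keep compounds that shift only the target, or shift it much more than the others. Similar shifts across proteins are probably nonspecific.
6. Confirm by liposome assay, since binding does not prove transport.

If nothing survives, enter "no convincing candidate" and screen more compounds.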